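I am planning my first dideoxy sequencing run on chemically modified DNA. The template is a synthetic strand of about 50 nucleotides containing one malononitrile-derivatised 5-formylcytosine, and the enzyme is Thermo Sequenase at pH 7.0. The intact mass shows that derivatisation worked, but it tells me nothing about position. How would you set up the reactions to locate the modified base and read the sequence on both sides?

Your most important choice is to put dGTP in fourfold excess over dATP. You may have heard that this adduct reads as T, which suggests supplying more dATP. Under your conditions, though, either A or G can go in, and A leaves the enzyme paused, cluttering all the lanes.

The share of strands receiving A is roughly 1.7[dATP]/(1.7[dATP] + [dGTP]). That is about 60% with equal concentrations and 30% with fourfold dGTP. The factor is borrowed from the related enzyme KlenTaq, and it estimates insertion rather than stalling.

First, make every reaction 37.5 µM in dATP, 150 µM in dGTP and 75 µM in both dCTP and dTTP. Each 10 µL should hold 4 pmol template, 3 pmol primer and 2 U polymerase.

Next, set up separate sequencing tubes with ddATP at 1.125 µM, ddGTP at 4.5 µM, ddCTP at 2.25 µM and ddTTP at 3 µM. Because some ddGTP goes in opposite the adduct, these alone could tell you it is C. Add a fifth tube with 112.5 µM 3,7-dideaza-ddATP, which you may have to commission. At pH 7.0 its protonated base pairs with the adduct and discriminates against T. Include a terminator-free control too.

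Then allow two hours at 60 °C for the slow insertion and run everything side by side. Accept a position only if its fifth-lane band stands well above the control. If that lane also marks template Ts, cut back the analogue.

Finally, if the control still stalls badly, titrate dATP:dGTP downwards while preserving each canonical ddNTP:dNTP ratio. Judge by stalled versus full-length product, and stop if dATP shortage creates fresh bands. You may never remove the pause entirely, but mass spectrometry can reveal which base the stalled product received.

The evidence is thin and qualitative, so recheck the ratio for another enzyme, pH or longer template. Genomic DNA and PCR are unvalidated, and C-to-T assays need the very A insertion you are suppressing.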